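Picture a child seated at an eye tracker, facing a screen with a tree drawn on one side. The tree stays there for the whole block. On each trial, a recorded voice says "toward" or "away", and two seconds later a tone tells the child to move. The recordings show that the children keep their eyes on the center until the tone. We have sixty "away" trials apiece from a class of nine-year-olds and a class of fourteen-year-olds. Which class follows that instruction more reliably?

You may remember that averaged accuracy is treacherous when a sudden cue grabs the eyes. Saccades launched within roughly a quarter of a second can be captured, so the average depends on when people move as well as on how well they keep the rule.

But our tree never appears suddenly, and the instruction is two seconds old. There is no onset to capture gaze. Simply compute percent correct per child and compare the classes, treating children as the independent observations. Labs disagree about exact time courses, so check that earlier and later responses are similarly accurate.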